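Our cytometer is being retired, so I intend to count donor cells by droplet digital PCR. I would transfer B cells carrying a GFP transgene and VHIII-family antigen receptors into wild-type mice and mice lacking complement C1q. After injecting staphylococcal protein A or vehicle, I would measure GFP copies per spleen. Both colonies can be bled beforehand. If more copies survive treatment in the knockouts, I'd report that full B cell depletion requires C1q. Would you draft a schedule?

Put the bleed first. PCR will count the survivors, but it cannot tell you why they survived. Protein A needs circulating IgG to deplete its targets. C1q-deficient mice do respond weakly, yet human IgG roughly doubles their depletion, bringing it to the wild-type level with C1q still absent.

Run immunoassays on both sets of sera for total IgG, each subclass and IgG that binds protein A. Totals alone can mislead, because equal amounts of different mouse subclasses support anything from undetectable to full depletion. If the profiles agree, test C1q directly by replacing it in knockouts or blocking it acutely in wild types. If they disagree, use this schedule.

1. Assign each genotype to protein A or vehicle, with or without extra IgG.
2. Give the supplemented groups 1 mg of human polyclonal IgG intraperitoneally. Never use monoclonal VHIII-family IgG2a instead, as it can make the challenge rapidly fatal.
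3. Transfer the GFP cells 24 hours later.
4. After four more hours, inject 1 mg of endotoxin-free protein A, or vehicle, intraperitoneally.
5. Harvest spleens 72 hours after that, and convert copies to donor cells per spleen.
6. Calculate depletion as 1 − (treated recovery / mean vehicle recovery), using controls of the same genotype and IgG condition.

A gap that survives supplementation calls for replacement or blockade. A gap that closes shows that C1q is not required when this IgG is supplied.

*Does anyone know why the knockouts lag in the first place?*

The reason is unsettled. Their own antibodies might support protein A poorly, or C1q might do something useful that human IgG covers up. Neither account lets you claim from the unsupplemented groups that C1q is indispensable. Book the immunoassays now, and let them determine which experiment supplies your PCR samples.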